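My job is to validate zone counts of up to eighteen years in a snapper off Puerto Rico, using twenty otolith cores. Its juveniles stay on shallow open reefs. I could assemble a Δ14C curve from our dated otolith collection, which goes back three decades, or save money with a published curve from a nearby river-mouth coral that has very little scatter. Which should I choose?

Deep or estuarine nurseries could deplete the cores, but these juveniles use neither.

What bothers me is taking a baseline from one kind of subject and expecting it of another, which pulls predictions toward the source. Ordinary mice bury plenty of marbles in anxiety tests, so an experiment planned on their scores fails with mothers beside their pups, who bury almost none.

Here I'd be expecting coral values of fish. I'm tempted to think the river makes that coral low, but such a colony can be about 5‰ high despite its tidy fit. Counts two years short would then match beautifully, and I'd certify underestimates.

I'll use the collection and measure the offset. I need 25 to 30 adult edges from several sites across the decades, milled 0.2 mm deep and dated to mid-formation. After comparing their line with the coral's, I'll sum squared core residuals from it, shifting ages up to three years each way. A minimum at zero would support the counts.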